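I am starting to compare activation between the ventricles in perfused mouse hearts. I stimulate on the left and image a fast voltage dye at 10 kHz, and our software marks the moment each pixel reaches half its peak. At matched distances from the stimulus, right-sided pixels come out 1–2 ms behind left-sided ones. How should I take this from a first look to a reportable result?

Look at the shape of the right ventricular upstrokes, with minimal filtering, before interpreting that lag. A quick rise followed by a slower climb is common there, probably because the septum shines through the thin wall. The climb lifts the peak and postpones the half-peak time by around 2 ms, enough to explain your whole difference.

Plot where those shapes occur and see whether they match the late pixels. Then differentiate every trace with a Savitzky–Golay filter and take the derivative's peak as activation. Use the narrowest window that keeps the peak steady, and check that it sits on the early, quick rise. Map the old times minus the new ones and repeat your comparison. This removes only about half the bias.

To claim a true delay, add unipolar electrodes on both ventricles and time their steepest negative slope. That also tests these approximate sizes, which have little evidence behind them, on your equipment. Until then, present both timings, and do not call the lag slow conduction where upstrokes have two phases.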